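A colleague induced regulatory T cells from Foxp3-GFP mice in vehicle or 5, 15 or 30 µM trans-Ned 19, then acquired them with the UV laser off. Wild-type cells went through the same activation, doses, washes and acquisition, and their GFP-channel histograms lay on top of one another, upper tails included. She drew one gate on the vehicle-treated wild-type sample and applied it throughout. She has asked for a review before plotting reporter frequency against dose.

Her single gate is appropriate. A vehicle gate becomes misleading when a compound brightens negative cells enough to carry them over the cutoff. Trans-Ned 19 can do that in the GFP channel even with the UV laser off, and each dose then needs a gate from equally treated GFP-negative cells.

Here, the wild-type cells received every dose under matching conditions and did not move. That includes the upper tails, which determine how many negatives cross a gate. On her instrument and over this range, the compound adds no detectable GFP-channel background, and separate gates would all land in the same place.

She can complete the analysis in the ordinary way.

1. She should select live, single CD4+ cells using the same criteria in every file.
2. She should keep the cutoff from the vehicle-treated wild-type sample and state the rule behind it, such as the 99.5th percentile.
3. She should apply it to all reporter samples and export the percentage of GFP-positive cells in each.
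4. She should average technical replicates within each independent culture, then compare each dose with that culture's vehicle control.
5. She should plot frequency against concentration, showing the independent cultures as individual points.
6. She should note in the legend that one gate was used and that the wild-type distributions were unchanged by treatment.

No dose-specific correction or repeat acquisition is needed. Any difference that exceeds the variation between cultures can be read as a change in the frequency of reporter-expressing cells. As in any differentiation assay, cell division and viability will help her interpret the biology behind such a change, but they do not alter the choice of gate. The analysis is approved, and she can make the figure from the files she has.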